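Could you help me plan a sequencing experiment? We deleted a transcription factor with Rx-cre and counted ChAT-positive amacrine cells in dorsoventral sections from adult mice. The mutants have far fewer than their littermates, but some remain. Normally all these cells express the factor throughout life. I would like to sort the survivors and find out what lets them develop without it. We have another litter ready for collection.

Sequencing now could produce a "resistant subtype" made of cells that never lost the gene. Rx-cre can delete completely in nasal retina but patchily elsewhere, including where your sections ran. First, co-stain oriented wholemounts from the new litter for ChAT and your factor. Map deletion yourself, since evidence for the nasal bias is limited. Count nasal fields separately against matched control fields, and score survivors in every quadrant for the protein. Those retaining it escaped recombination. Proceed with sequencing only if you find protein-negative survivors and can distinguish them from the escapers.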